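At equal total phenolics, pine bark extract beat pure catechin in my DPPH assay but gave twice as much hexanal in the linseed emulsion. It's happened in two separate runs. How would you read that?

I'd read it as a real difference, most likely because less of the pine bark's activity is available at the droplet surface, where oxidation starts. DPPH measures radical scavenging in solvent and often misranks antioxidants for emulsions. Pine bark is rich in procyanidins, which scavenge well but can remain in the water or be tied up by protein or Tween. If so, try less surplus emulsifier or an ethyl acetate fraction, which favours the smaller phenolics.

Next is metal-driven oxidation. The extract may bring in iron or copper, or reduce traces already present, speeding the breakdown of hydroperoxides to hexanal, especially at acidic pH. A chelator or a cleaner extract is the fix. If your emulsions are weakly buffered, check the pH of both. Some commercial extracts are far more acidic than their phenolics imply, possibly from acid added to stabilise them, so yours could be making iron more soluble where pure catechin would not. Your dosing may also contribute, since equal Folin values don't mean equal numbers of molecules, and the two may have different optimum doses.

To separate these, run a no-antioxidant blank, catechin and pine bark, each with and without about 50 µM EDTA. Add pine bark at half and double your dose. Split one emulsion into triplicates, match the pH after all additions, store in the dark and sample at several times, since a small shift in lag phase can give a twofold gap on one day.

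If matching the pH alone closes the gap, acidity was the likely cause, so buffer future runs. If pine bark beats the blank but still trails catechin with EDTA, poor availability is the best explanation, and a higher dose may close the gap. If it is worse than the blank and EDTA removes that penalty, blame metals. Measure hydroperoxides too, because similar or lower levels alongside more hexanal suggest faster breakdown. Follow propanal in the same headspace run if you can, as hexanal reflects linoleate and linseed oil is mainly linolenate.

If neither dose nor chelation helps, keep catechin or try an oil-soluble rosemary extract, choosing on lag time in the emulsion.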